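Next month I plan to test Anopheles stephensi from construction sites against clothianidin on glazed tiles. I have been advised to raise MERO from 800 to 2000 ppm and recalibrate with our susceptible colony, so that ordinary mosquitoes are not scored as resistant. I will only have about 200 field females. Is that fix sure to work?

The extra MERO works only partly, which is why you also recalibrate. In this species, clothianidin is over a hundredfold weaker on tiles than in bottles at 800 ppm, and still roughly tenfold weaker at 2000 ppm. Your colony's curve accounts for the remaining gap, although a discriminating dose drawn from it stays provisional until validated across centres. Run that curve at 2000 ppm, over several orders of magnitude up to 500 mg/m², with blank, acetone-only and MERO-only tiles. Then try your 200 females at twice the fitted LC99.9.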